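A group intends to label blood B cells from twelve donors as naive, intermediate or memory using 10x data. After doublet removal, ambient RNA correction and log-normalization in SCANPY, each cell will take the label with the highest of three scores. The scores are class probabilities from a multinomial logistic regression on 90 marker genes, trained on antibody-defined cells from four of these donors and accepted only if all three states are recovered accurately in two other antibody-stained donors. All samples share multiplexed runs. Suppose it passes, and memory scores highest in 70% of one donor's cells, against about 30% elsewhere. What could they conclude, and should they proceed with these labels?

Seventy percent against about thirty is a large gap, and my first thought is whether taking the highest of three scores could manufacture it. With separately scaled gene-set scores it could, since one signature might run higher for arbitrary reasons. These, though, are probabilities from a single model fitted to antibody-defined classes, so they share a scale and choosing the largest is the intended use. The intermediate class could still be swallowed by its neighbors, but passing requires accurate recovery of all three states in donors outside the training set.

Could something peculiar to this sample make naive cells look like memory cells? Shared multiplexed runs make a run effect confined to one donor unlikely. Doublets and ambient RNA have been handled, and normalization with 90 markers reduces the influence of depth or one erratic transcript. The donor might have unusual activated or atypical cells that fall nearest to memory, and two validation donors cannot represent every immune history. Still, nothing stated points to that, many such cells belong within a broad memory class anyway, and memory fractions vary considerably with age and exposure. Creating forty percentage points by error would require mislabeling more than half of the donor's non-memory cells, far beyond what a passing validation suggests.

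Had all twelve donors looked alike, I would have asked whether the model was just returning its training proportions. Accurate recovery of each class in new donors excludes that too, and any pull toward typical proportions would tend to shrink this donor's excess.

What the number supports is a statement about composition. It does not distinguish more memory cells from fewer naive ones, and it does not identify a cause or establish clonal expansion. They can reasonably conclude that this donor's sampled blood B cells contain a much higher proportion with a memory phenotype, approximately 70%, and they should proceed with the labels as planned.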